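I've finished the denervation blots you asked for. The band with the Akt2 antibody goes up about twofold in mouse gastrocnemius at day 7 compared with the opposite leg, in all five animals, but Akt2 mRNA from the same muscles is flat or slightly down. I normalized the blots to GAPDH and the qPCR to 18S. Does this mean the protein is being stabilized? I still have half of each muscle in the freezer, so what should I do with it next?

Not necessarily. My first suspicion is the normalization. Denervated muscle loses glycolytic enzymes, including GAPDH, which would inflate your Akt2 ratio. Ribosomal RNA can also rise after denervation, so 18S could hide an increase in Akt2 mRNA. Both biases would reproduce in all five animals.

Before thawing anything, compare raw GAPDH and Akt2 intensities between legs, and renormalize to a total protein stain if you have one or can still stain the membranes. If GAPDH halves while Akt2 stays level at equal loading, you have your explanation. Also check raw 18S Ct values and RNA yield per milligram, since equal RNA input will mask a ribosomal increase.

Next, powder each remaining half under liquid nitrogen and split it into protein, RNA and reserve portions, which evens out regional differences in fiber type. Run about 20 µg of protein with paired legs side by side, include a dilution series to check linearity, and normalize to total protein. Use muscle weights, if recorded, to estimate Akt2 per muscle, because a spared protein looks enriched during atrophy. Repeat the qPCR against two or three references that prove stable, trying Tbp, Hprt and Ppia, with Myog or Chrna1 as a denervation control.

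If the protein increase disappears, it was GAPDH. If the mRNA now rises too, you don't need stabilization to explain it. If the mismatch survives, confirm it with an Akt2 antibody validated in knockout tissue, since Akt1 runs at the same size and a rise in it could add to your band. After that, slower degradation, increased translation and an earlier mRNA peak all remain possible. Frozen tissue cannot give you a half-life, so that would take a new cohort with heavy water labeling, plus day 1 and day 3 samples for RNA.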